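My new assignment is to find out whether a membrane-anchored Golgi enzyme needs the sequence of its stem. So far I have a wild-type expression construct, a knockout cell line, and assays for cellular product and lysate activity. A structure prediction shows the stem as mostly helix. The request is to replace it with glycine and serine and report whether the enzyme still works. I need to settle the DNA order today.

My instinct is to keep the residue count and consider length controlled. But a helix advances about 1.5 Å per residue, while a flexible chain can stretch to about 3.5 Å. I would be changing sequence and geometry together, then blaming any loss on sequence. Adding only a tiny linker would not settle it, because one could be too long and the other too short.

So I need at least three: minimal, near the native count, and 50–60% of that count. The middle one is my leading candidate. I can also estimate it as (1.5 × helical residues ÷ 3.5) + nonhelical residues, although that rule is unvalidated and matches only maximum reach.

I will express all three beside wild type in the knockout, measure cellular product, and divide lysate activity by enzyme abundance. If a weak construct stays in the endoplasmic reticulum, another length might fix it.

My conclusion must rest on the best linker. A single full rescue makes the sequence dispensable for activity under these conditions. If none rescues, I will try lengths around the best one.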